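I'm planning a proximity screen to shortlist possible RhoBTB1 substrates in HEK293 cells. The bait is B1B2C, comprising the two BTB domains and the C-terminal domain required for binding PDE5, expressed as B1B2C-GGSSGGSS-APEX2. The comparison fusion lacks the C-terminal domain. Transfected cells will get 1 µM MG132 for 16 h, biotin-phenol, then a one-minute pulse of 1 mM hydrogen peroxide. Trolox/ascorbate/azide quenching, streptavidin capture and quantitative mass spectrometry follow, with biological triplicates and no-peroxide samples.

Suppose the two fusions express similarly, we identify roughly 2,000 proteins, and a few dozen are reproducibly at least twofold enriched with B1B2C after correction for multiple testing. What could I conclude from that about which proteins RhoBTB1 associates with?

I picture the cell spending sixteen hours with its proteasome inhibited. Ubiquitinated proteins accumulate, chaperones rise, and some material collects in aggregates. Would the bait just report that stress? Both fusions experience it at similar abundance, so the general response should largely cancel, while substrates that would otherwise be destroyed survive to be labelled. To explain the whole list, the C-terminal domain would have to send the bait into a substantially different compartment or aggregate. Nothing given suggests that, although a few chaperones or incidental neighbours wouldn't surprise me.

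Next I imagine a substrate approaching that domain with APEX2 attached beside it. The enzyme is about 27 kDa and could get in the way, but it folds independently and sits on a flexible eight-residue linker. The substrate needn't bind perfectly, only linger more than it does near the truncated fusion. Complete obstruction should make the two fusions look much alike, so dozens of reproducible differences argue against it, without proving native folding. Partial obstruction would lose some partners, which limits completeness without undermining the positives.

Then biotin-phenol soaks in and peroxide arrives. The cell starts responding to oxidation, but one minute leaves little time to change protein abundance, and both arms get the same pulse. The short-lived radicals mark proteins within roughly tens of nanometres, and quenching stops the chemistry. Those covalent marks persist even if complexes separate during lysis.

I would therefore conclude that these few dozen proteins are preferentially near B1B2C, depending on its C-terminal domain, in proteasome-inhibited HEK293 cells. That is a sound shortlist of candidate RhoBTB1 partners and substrates, while most of the 2,000 are shared neighbours or background. Proximity doesn't establish direct binding, and absence doesn't exclude it. I'd proceed, then test the best hits for co-immunoprecipitation with full-length RhoBTB1 and for RhoBTB1- and CUL3-dependent ubiquitination and turnover.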